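Dear colleague,

End-labelling is meant to make each DNA break in a fixed cell countable, by having an enzyme give it a fluorescent tail. Recipes rich in natural nucleotides miss breaks, probably because those nucleotides get onto the ends ahead of the bulky fluorescent ones. The break is there, but its tail is dark.

I mention this because whenever visible and invisible molecules contend for the same sites, lost signal may say more about the mixture than about the thing being studied. Now consider your plan.

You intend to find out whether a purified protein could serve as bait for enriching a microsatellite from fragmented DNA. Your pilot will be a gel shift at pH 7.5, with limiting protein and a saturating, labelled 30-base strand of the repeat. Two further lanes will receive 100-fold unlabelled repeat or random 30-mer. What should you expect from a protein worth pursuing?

Be prepared for the shift to vanish in both lanes. Your protein's sites are as limited as those DNA ends, and random DNA occupies them without showing. It needn't be the better contender, either. With fivefold weaker binding it would still take away about 95% of your band, and you might discard a promising bait.

Such a result is compatible with strong selectivity, particularly as the protein may much prefer the complementary strand, which no adjustment of this mixture would reveal. Before deciding, please measure binding to each strand, the duplex and matched scrambles by surface plasmon resonance. Try twofold protein steps from 50 to 800 nM, with three minutes for association and ten for dissociation, and judge the bait by its ratios of apparent dissociation constants.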